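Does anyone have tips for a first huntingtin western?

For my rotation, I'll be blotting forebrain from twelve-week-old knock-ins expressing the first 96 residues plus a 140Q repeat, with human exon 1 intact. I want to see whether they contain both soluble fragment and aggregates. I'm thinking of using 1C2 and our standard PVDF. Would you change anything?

Switch your primary to mEM48, starting at 1:50. It detects both forms in these mice, whereas 1C2 can miss the fragment even with 140 glutamines. Your animals are suitably young, but PVDF can lose the soluble protein, so use nitrocellulose and transfer the stacking gel too, since aggregates stay there.

Results aren't uniform across labs, and apparent size shifts with the gel. Run wild-type and repeat-matched R6/2 lysates alongside yours, and accept the band that is shared with R6/2 but not with wild type.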